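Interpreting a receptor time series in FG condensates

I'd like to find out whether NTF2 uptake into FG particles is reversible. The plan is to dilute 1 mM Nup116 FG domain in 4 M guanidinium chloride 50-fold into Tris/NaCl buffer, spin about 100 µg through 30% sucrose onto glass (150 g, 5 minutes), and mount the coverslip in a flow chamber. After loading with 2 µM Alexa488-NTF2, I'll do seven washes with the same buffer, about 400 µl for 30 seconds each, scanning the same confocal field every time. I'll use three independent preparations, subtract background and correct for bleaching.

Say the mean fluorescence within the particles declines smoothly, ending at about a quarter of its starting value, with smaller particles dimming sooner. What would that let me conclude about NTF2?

Suppose we announced that NTF2 leaves the particles and turned out to be wrong. With bleaching and background handled, what could have fooled us? We only see the receptor, so the washes might have been removing the FG phase itself.

Let's draw the alternatives. A dislodged particle vanishes abruptly, which we would notice in the same field, and it doesn't lower the brightness of those remaining. A dissolving particle shrinks, while its interior stays roughly as concentrated. To lose three quarters of our interior signal that way, particles would have to shrink below the optical section or swell severalfold in volume, and either would be obvious in the images.

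How likely is that here? Fresh buffer does favour some dissolution, but Nup116 FG domains are very cohesive, with a low saturation concentration, and form gel-like particles. We wash for only three and a half minutes, and removing the residual 80 mM guanidinium, if anything, strengthens cohesion. Major loss is unlikely, and we can confirm stable outlines in the scans we already have.

Now we draw NTF2 making brief, repeated FG contacts. Washing removes free receptor, so bound receptor diffuses out, and smaller particles empty sooner because they have shorter paths and more surface per volume. That matches our curve.

We can conclude that uptake is reversible, with about three quarters of the NTF2 leaving within minutes. The remaining quarter needn't be trapped, since washout may be unfinished. The decay reflects diffusion, partitioning and buffer exchange, so we shouldn't call it a molecular off-rate.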